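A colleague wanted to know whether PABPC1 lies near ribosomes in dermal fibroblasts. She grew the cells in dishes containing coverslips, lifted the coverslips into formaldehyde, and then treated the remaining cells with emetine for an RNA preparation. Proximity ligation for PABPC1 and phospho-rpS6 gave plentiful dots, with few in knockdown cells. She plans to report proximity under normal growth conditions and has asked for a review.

Her reading is sound. Emetine becomes a concern when cells receive it before fixation, because it can diminish a regulator's ribosomal signal and raise the initiation arrest marker phospho-eIF2α. Lengthy, concentrated cycloheximide treatment can do likewise. Here, the coverslips were already in fixative when the drug entered the dishes, so they represent untreated cells and need no inhibitor validation. She should count dots per cell with uniform settings, subtract the knockdown background, summarize across independent cultures and report the proximity as planned.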